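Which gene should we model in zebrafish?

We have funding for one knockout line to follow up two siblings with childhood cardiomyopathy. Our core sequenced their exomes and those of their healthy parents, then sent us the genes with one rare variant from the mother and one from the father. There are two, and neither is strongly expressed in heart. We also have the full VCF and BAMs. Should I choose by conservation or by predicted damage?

Rebuild the list before choosing, because neither score can favor a gene that was already filtered out. Your core's rule deletes the real gene whenever the software overlooks either parent's allele. Low-complexity sequence is the likeliest place, and the parent may be reported as an ordinary reference homozygote.

From the full VCF, pull all genes with two or more rare heterozygous coding or splice-region variants present in both children, without a cardiac gene restriction. Now bring in the parents to establish phase and priority. Your current two will rank well, but look also for pairs where a variant appears in neither parent.

Check those in a genome browser, even when genotype quality looks excellent. Compare depth, variant reads, strand distribution and surrounding indels across the family. If a parent's pileup resembles the children's, and unrelated samples are clean, you have another contender. Poor parental coverage is no reason to discard it.

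Get Sanger segregation results, then weigh expression, damage and conservation. How often this changes the answer is unknown, but comparing your two lists costs far less than raising the wrong fish.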